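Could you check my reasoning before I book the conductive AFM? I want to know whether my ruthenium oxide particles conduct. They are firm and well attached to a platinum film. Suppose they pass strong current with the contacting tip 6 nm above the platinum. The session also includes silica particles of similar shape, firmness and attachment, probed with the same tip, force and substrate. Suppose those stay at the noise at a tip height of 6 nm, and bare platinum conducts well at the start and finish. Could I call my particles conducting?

Current through a tip resting on a particle is evidence about that particle only if an insulator in its place would block the current. On some instruments, insulators and conductors cannot be told apart reliably until the tip is roughly 20 nm off the substrate, much farther than electrons tunnel. That limit varies between laboratories and can be just a few nanometres, so it needs checking on your own instrument.

Your silica provides the check. It holds the tip at the same 6 nm, under the same load, and resembles the sample mechanically. If that height alone allowed current to flow, you would see it on the silica too. The platinum readings at either end would exclude a dead tip as the reason for its silence.

Take your current–voltage sweeps as planned, saving the tip height with each, and show the silica and platinum curves beside those of the sample. You have no need for taller particles. If the readings come out as you suppose, report that the ruthenium oxide particles conduct.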